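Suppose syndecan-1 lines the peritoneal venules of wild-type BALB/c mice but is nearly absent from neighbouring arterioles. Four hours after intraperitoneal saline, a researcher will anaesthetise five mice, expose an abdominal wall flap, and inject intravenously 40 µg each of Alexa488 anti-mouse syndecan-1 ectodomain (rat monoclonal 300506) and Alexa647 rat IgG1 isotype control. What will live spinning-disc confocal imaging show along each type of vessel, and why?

Both antibodies reach arterioles and venules through the blood, so both colours will initially appear in the plasma. Only antibody that binds will become concentrated at the wall. The anti-syndecan-1 antibody recognises an extracellular domain, so it can label its target in living tissue, and saline should cause little inflammation or shedding. The isotype control reports nonspecific sticking and leakage in the same vessels.

An isotype control cannot reveal cross-reaction through the specific antibody's binding site. To change this pattern, though, the monoclonal would have to bind a second abundant, accessible wall molecule strongly enough to stay attached under flow. Nothing here suggests that, and a molecule common to vessel walls would give itself away by outlining the arterioles too.

Imaging should therefore show a distinct line of Alexa488 fluorescence along the venular walls, with little or none along neighbouring arterioles, following the distribution of syndecan-1. The Alexa647 control should remain a diffuse plasma signal without outlining either type of vessel.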